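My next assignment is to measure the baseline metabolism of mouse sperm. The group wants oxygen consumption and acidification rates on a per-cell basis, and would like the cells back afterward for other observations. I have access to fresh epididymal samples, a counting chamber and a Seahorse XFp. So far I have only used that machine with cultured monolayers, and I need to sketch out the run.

My habit would be to stick the cells down, but that hinders recovery and is unnecessary. What I need is enough swimmers in the 2 µl space beneath the probe. With 200 µl per well, 99% are outside it, so an ordinary attached-cell load would give little signal. I will use about 8 × 10⁶ per uncoated well.

Oxygen should recover between readings even at that density. After 12 minutes of equilibration, I will repeat a two-minute mix, one-minute wait and three-minute measurement, averaging the third through sixth cycles.

At the end I will resuspend each well and count 10 µl. My divisor is sperm per µl × 2 µl, or about 80,000. The well total would give roughly a hundredth of the true rate, while settling would push my estimate too high.

Since this load is not a proven optimum, I will check for drift and incomplete oxygen rebound, extending mixing or lowering the density if needed. Whether motility survives the run is unestablished, so I will compare drug-free recovered cells with an aliquot held equally long.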